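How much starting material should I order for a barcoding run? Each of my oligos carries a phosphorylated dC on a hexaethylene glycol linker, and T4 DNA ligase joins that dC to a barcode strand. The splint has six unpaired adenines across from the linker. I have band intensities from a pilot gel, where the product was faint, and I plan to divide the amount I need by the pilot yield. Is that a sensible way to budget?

Best answer: Yield across a flexible linker depends on whether the unpaired splint bases fit within its reach or can loop out. Your linker typically spans about 19 Å, while six stacked adenines span about 29 Å, so your budget would probably be paying for a poor splint. Replace them with two thymidines, which match the linker, then repeat the pilot and budget from that. If six positions are essential, use thymidines and expect roughly forty times the product that adenines give. Looping is an inferred explanation, so check the gain on your gel.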